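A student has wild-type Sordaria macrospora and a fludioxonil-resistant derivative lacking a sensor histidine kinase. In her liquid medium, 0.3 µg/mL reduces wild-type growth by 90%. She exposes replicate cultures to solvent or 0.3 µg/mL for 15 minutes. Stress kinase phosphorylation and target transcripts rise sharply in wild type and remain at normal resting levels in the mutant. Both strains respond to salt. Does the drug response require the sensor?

Divide the treatment dose by the wild-type IC90, the concentration giving 90% growth inhibition: 0.3/0.3 = 1. To see why this matters, write the measured signal in a simple model:

Wild type = resting level + S(c) + B(c).

Mutant = resting level + B(c).

Here S is input through the sensor at concentration c, and B is input by any other route. Subtracting each strain's solvent control leaves S + B and B, respectively. When drug is in great excess, perhaps a hundred times the IC90, B can become appreciable even in a resistant mutant. Both strains then respond, and lower doses are needed to reveal how much the sensor matters.

This student's ratio is one, so there is no such excess. Her mutant shows that B is undetectable, while her wild type shows that S + B is large. The response must therefore come from S. The salt control excludes a pathway that simply cannot fire.

The ordinary reading stands without further doses. She should report that activation requires the sensor at 0.3 µg/mL under her culture conditions.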